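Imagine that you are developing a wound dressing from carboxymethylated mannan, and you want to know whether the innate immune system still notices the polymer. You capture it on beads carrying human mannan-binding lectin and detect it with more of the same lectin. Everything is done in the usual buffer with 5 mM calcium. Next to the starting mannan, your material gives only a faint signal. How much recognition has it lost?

You cannot tell from one buffer. Even when calcium vastly outnumbers the carboxylates, 5 mM can make carboxylated mannan look worse than it is. With oxidized mannan, 30 mM and above can recover some, though not all, of the signal. Whether carboxymethyl groups behave likewise needs testing. So titrate both polymers at 5, 30 and 100 mM, washes included. Divide the modified concentration by the native concentration giving equal unsaturated signal above blank, and compare where that ratio plateaus. To predict behavior in tissue, also measure near 1.2 mM free calcium.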